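At the bottom membrane of a cell lining a blood vessel, the regulator DLC1 can all but abolish activation of the signalling protein Rho. Grind up the whole cell, however, and active Rho seems undiminished, because the silenced pool is mixed with everything else.

A visual neuron presents a similar difficulty. Mapping it with flickering bars stimulates many overlapping inputs at once. They may cover patches of quite different size or orientation, yet the summed response conceals this until each is mapped alone. In both cases, adding components erases the differences that matter.

**Exercise.**

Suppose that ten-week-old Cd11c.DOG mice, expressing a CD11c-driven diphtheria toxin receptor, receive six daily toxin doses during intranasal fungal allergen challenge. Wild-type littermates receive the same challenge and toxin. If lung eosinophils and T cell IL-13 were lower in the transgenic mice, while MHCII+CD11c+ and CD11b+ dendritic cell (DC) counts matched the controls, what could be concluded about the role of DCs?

**Solution.** Both counts are totals over distinguishable cell types. Wherever such types behave differently, the total understates what happens to the responsive ones. Conventional DCs correspond to the silenced Rho pool, and the broad gate to the neuron summing its inputs. The match is incomplete, since the remainder here does more than dilute: CD64+ inflammatory DCs are known to expand in this model, and can fully offset the loss. Counting the total more precisely would therefore not help. It would be a mistake to infer that depletion had failed, or that inflammation had eased independently of DCs.

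No conclusion about depletion is possible until subsets are resolved. Stain for XCR1, CD11b, Mgl2, CD64 and CD26, setting boundaries on inflamed controls. Plot absolute numbers of XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ DCs beside the totals. If the first two fall while the third rises, report effective conventional DC depletion with altered DC composition.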